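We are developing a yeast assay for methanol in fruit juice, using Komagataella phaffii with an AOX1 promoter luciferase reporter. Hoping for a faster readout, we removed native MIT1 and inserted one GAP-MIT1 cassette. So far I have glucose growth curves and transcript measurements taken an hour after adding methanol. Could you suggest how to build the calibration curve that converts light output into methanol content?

Revisit the host before calibrating, because your assay depends on a concentration response that this replacement can disrupt. Mit1 normally rises steeply on methanol. One GAP cassette undersupplies it, so expect weaker AOX1 expression and slower growth, even if the first hour looks promising. A second cassette can fix growth and still leave you with a poor sensor.

First, put the same reporter into a strain with native-promoter MIT1, and make that your default assay host. If you still want to evaluate GAP, run verified one-copy and two-copy strains beside it.

Next, sample MIT1, AOX1 and DAS transcripts before induction and every hour for four hours, relative to ACT1 and the native strain on glucose. Follow growth and supernatant formaldehyde for several days to catch delayed clearance.

Most importantly, measure transcripts and light after two to three hours at 0, 0.01, 0.1 and 1% methanol. Native expression peaks around 0.1%, so place your final standards on the rising part below that, and read each juice at two dilutions.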